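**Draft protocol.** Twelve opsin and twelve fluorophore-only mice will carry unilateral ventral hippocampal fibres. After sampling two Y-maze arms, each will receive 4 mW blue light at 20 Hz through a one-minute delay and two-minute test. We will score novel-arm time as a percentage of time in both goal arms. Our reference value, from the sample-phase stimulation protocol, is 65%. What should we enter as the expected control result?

**Comments.** Your only baseline is itself an intervention, and it now overlaps the measurement. A control procedure that nudges subjects the same way as the treatment narrows the gap between groups. Psychologists meet this when inducing feelings of detachment: a "neutral" nature video, watched alone in dim light, produces some detachment too, making the real induction look feeble.

Your equivalent of the video is the flashing light, which probably competes with brief, unrewarded exploration. Should it erase preference in both groups, a real retrieval deficit would be invisible.

Opsin-free mice that prefer the novel arm after sample-phase light can fall to chance with light during the delay and test, even at this low power. Please revise as follows.

1. Enter 50–55%, labelled as a planning judgment, in place of 65%.
2. Cover the connector and implant, and habituate mice to flashes elsewhere, without assuming that this will work.
3. Pilot tethered, opsin-free groups with no light, sample-phase light, and your proposed schedule.
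4. Continue only if your schedule leaves preference clearly above 50%, and recalculate group size from that condition.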